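Dear student,

Before hantavirus-infected cells leave containment, a detergent is supposed to render them harmless. Unheated SDS works well on free virus, yet infected cells can remain infectious, perhaps because their contents shelter it. What is easily destroyed in isolation may endure in company, which brings me to your plan.

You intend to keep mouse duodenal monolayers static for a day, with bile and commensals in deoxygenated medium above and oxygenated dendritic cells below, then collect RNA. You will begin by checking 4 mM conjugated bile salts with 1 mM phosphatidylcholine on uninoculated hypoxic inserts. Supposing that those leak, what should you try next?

Like the free virus, those cells face a detergent without their eventual surroundings. Their failure could talk you out of a workable dose. In the human version, bile alone and commensals alone can each wreck the monolayer, while together they preserve it. The cause is unknown, and for mice I only suspect the same.

Before settling for less bile, therefore, add the bacteria. Run complete cultures at 0, 2, 4 and 8 mM, holding the lipid ratio, beside sterile ones. Judge live/dead staining and Lucifer Yellow leakage against hypoxic inserts given neither component. If the combined wells pass at 4 mM, keep that dose, whatever happens with bile or bacteria alone.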